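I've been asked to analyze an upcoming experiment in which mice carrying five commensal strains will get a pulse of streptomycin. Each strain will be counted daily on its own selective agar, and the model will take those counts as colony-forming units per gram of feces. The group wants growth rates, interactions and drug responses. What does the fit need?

I'd worry about growth rates if I were fitting log-ratios of proportions through a population crash, since that treats total load as constant. But counts per gram are absolute abundances, so that assumption never enters.

I can use ordinary Lotka-Volterra regression. For each strain, I'll regress the daily change in log abundance on all five abundances and a dosing indicator, with a ridge penalty. The intercept estimates growth. I'll go ahead and report the coefficients that stay stable when I omit mice and vary the penalties.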